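Three days or so after a vector delivers the calcium indicator D3cpv, nearby interneurons in the mouse cerebellum are already bright. Within two weeks they can degenerate, for reasons unknown. Anyone waiting the customary three weeks misses them. A treatment can outlast the tolerance of the very cells it is meant to reveal.

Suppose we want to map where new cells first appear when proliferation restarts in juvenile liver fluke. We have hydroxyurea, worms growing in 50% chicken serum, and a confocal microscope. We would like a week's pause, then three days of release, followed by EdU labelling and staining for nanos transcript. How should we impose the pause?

We are asking cells to perform after prolonged treatment, and harm accumulates while we wait. Our stem cells, like those interneurons, could be unusable by imaging day. An almost empty map would suggest that few sites can make new cells.

So do not assume that seven days of 25 mM hydroxyurea is a pause. Three days after washout, the body is growing but labelled nuclei remain scarce, possibly through cell death. Neoblast transcripts such as nanos should stay low too. Pilot lower doses, shorter exposures and longer washouts, using a final 24-hour EdU pulse and age-matched controls. Choose the mildest treatment that suppresses labelling, and map the restart only if labelling demonstrably returns.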